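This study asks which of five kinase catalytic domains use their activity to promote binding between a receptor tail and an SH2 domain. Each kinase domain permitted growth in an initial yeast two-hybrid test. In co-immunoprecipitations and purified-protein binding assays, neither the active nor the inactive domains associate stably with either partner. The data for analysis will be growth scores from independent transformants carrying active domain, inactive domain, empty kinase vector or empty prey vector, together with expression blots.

Each active domain will be compared with its inactive counterpart, and retained if growth reproducibly requires the active form. The empty-prey and empty-kinase controls must be negative, and the blots must show comparable expression, since an unstable mutant would also fail to support growth.

This standard filter would be unsafe if a kinase could tether bait to prey. Tethering can keep the reporter on after catalysis is removed, so that a kinase which also phosphorylates the bait is wrongly rejected. The domains used here bind neither partner stably in either form. We therefore have no reason to expect such masking, and will apply the filter without an additional arm to recover excluded hits.

Domains that pass will be reported as requiring activity in yeast. Any that give equal growth in both forms will be left off the shortlist, and their plasmids and background growth will be checked. Shortlisted domains will proceed to routine phosphorylation and binding assays in mammalian cells, because growth alone does not show which protein was modified.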